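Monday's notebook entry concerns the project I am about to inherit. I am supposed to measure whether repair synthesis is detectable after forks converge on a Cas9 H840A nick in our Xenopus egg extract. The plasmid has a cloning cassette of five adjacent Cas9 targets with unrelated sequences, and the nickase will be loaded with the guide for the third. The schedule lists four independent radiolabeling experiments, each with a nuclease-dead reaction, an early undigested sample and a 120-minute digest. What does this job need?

The cassette makes me pause, because forks converging on five tandem H840A-nicked targets in egg extract break efficiently yet show no detectable completion of synthesis. But my guide matches just one of these sequences. The other four are ordinary DNA in this reaction, so I have a one-target substrate and no reason to rebuild it.

With one target, this extract gives inefficient collapse and detectable, highly variable synthesis, although full repair is not established. The scheduled repeats suit that well.

I will add the nickase complex for the final 10 minutes of the 30-minute licensing incubation. Early linear (L) and circular (C) monomers give the collapsed fraction, f = 2L/(L + C). If the linear band overlaps my loading control, I will use f = 2(1 − R), where R is the circular monomers' share of the lane just after replication divided by their maximum share without collapse.

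I will normalize the late nick-spanning fragment to a control fragment and the nuclease-dead reaction, then score it against 1 − f/2, adjusted for replication efficiency. I am going ahead with this plasmid.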